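A heart researcher would naturally assume that cells containing smooth muscle actin are activated fibroblasts, as in injured mammals. Yet when a drug blocks regeneration in surgically injured zebrafish hearts, the extra stained cells lack a fibroblast reporter.

Chromatin researchers likewise use the protein MPP8 to locate the gene-silencing complex HUSH. But MPP8 also sits on the genome without HUSH, so its signal can rise at sites that the complex is actually leaving. In both cases, a marker has more than one owner.

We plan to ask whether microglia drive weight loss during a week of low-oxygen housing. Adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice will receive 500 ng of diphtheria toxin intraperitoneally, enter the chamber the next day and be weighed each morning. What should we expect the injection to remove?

A rule for recognising brain cells is being applied to every organ, where it will catch whatever else satisfies it.

| Marker | Presumed owner | Other owner |
|---|---|---|
| Actin | Activated fibroblasts | Reporter-negative cells |
| MPP8 | HUSH | Other complexes |
| Tmem119 plus Cx3cr1 | Microglia | Lung interstitial macrophages |

Expect fewer microglia by day 3, but expect lung losses too, so a weight difference could be wrongly assigned to the brain. The lung macrophages express both genes and succumb to about a tenth of this dose.

Because cells are killed, a second label cannot repair the result. Pick pilot tissues from body-wide expression data, give 0, 50, 150 and 500 ng, and count lung and brain populations on days 1, 3 and 7.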